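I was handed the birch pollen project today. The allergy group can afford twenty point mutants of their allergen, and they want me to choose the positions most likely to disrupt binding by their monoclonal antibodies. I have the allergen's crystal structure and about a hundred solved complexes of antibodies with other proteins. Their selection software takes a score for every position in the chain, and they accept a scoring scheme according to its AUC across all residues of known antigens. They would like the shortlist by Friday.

The shortlist depends on an epitope ranking, and my main decision is what to compare epitopes against. My instinct is to use exposed residues and handle accessibility afterwards. But that would strip out the compositional difference between surface and core, which supplies much of the power when every position is ranked. Geometric exposure would not bring it all back. The buried residues stay in.

1. I will split the complexes by homology and do all fitting and tuning inside training folds.

2. Residues within 4 Å of antibody count as epitope, and everything else counts as background, with no accessibility cutoff or matching. After down-weighting redundant sequences and adding pseudocounts, I get L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

3. On each biological assembly, with antibody removed, I will sum L over all residues within Cα distance k of each position, weighting by 1 − 0.8d/k at distance d. I will search 4 to 28 Å, expecting something near 22 Å. I can skip sequence smoothing.

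4. My final score is (1 − α) × sum + α × exposure, with α tuned. Exposure starts as the negated neighbour count in the side chain's half-sphere. It is probably worth only 0.01 in AUC, so it gets little of my week.

5. I will compare the sum, exposure and combination on identical folds, dropping other known epitopes from the negatives. AUCs get calculated per antigen, averaged within families and paired by family. A filtered table would have to win here before I used it.

6. Then I will score the allergen, check the best patches for missing subunits or glycans, and choose twenty accessible positions among them.

I must tell the group that a good AUC partly means finding the surface. If they later want only exposed positions ranked, the better background is an open question, and I should test both by surface-only AUC.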